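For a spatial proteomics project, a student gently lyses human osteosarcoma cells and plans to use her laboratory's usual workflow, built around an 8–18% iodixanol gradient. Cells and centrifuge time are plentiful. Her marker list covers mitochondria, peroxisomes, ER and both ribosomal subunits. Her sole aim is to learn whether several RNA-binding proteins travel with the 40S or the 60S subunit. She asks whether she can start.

**1. How do the profiles arise?**

Centrifugation spreads particles across fractions, and proteins in the same particle share a distribution. Two particles can be distinguished whenever their distributions differ reproducibly, even if no fraction is pure.

**2. When might this gradient be the wrong choice, and is it here?**

It can leave peroxisomes close to mitochondria. After gentle lysis, finely stepped pelleting can resolve that pair better, probably through size, although it struggles with peroxisome/ER, ER/plasma membrane and lysosome/mitochondrion. Her question concerns only ribosomal subunits, which the gradient workflow distinguishes. She can afford its extra cells and time, so she should start as planned.

**3. How should she proceed?**

She should quantify each replicate in one isobaric multiplex, scale profiles to sum to one, and compare her proteins with 40S and 60S markers. A pilot should confirm that those markers separate, because experience with iodixanol differs between laboratories and preparations. Even peroxisomes and mitochondria part well when mouse liver is pelleted first and run on a denser gradient.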